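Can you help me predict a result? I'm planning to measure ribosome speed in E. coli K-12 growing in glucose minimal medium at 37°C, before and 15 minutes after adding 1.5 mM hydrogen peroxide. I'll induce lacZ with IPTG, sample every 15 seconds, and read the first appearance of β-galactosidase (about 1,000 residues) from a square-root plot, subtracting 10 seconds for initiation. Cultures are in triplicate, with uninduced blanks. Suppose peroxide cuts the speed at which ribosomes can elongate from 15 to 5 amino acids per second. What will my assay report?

I'll follow one enzyme molecule from induction onwards. IPTG enters, the repressor releases, and polymerase starts the message, with a ribosome following while it is still being made. Transcription and translation overlap, so their times don't add. Could peroxide slow polymerase enough to set the delay instead? A ribosome moving at 5 amino acids per second needs only 15 nucleotides per second, against a normal transcription speed of roughly 45. Polymerase would have to slow more than threefold on its own account, and nothing given suggests that. Merely keeping pace with slower ribosomes would leave the answer intact.

Next, some transcripts will terminate early and some chains will be abandoned or misfold. That lowers the yield and flattens the square-root plot, but leaves its intercept largely unchanged provided the signal clears the blanks.

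Finally, initiation and assembly might take longer under stress. Even if the 10-second allowance should really be 30, I would calculate about 4.5 instead of 5, which hardly affects a threefold change.

I therefore expect first activity at about 77 seconds before peroxide and about 210 seconds afterwards, taking the length as 1,000 residues. After subtracting 10 seconds, your assay should report about 15 and 5 amino acids per second, probably with a shallower rise in the treated cultures. I would keep sampling those for seven or eight minutes so that there is a good straight segment to extrapolate.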